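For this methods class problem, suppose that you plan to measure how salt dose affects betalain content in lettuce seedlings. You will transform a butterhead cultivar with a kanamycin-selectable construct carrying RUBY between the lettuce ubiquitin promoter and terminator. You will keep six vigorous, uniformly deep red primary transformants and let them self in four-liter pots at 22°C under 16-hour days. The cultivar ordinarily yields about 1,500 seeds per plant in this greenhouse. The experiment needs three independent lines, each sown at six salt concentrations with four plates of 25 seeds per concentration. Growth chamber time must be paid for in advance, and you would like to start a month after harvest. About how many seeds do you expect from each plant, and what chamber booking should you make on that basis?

The easy estimate is 1,500 seeds per plant. Each line needs 6 × 4 × 25 = 600 seeds, and if a single insertion segregates three to one, obtaining 600 red seedlings takes 600/0.75 = 800 before germination losses. That looks comfortable, but the 1,500 describes ordinary plants, so I need to ask whether it transfers.

The greenhouse is the same, and lettuce selfs readily, so neither setting nor pollination worries me much. Tissue culture can reduce fertility in individual regenerants, but keeping six to obtain three gives some cover against sporadic failures.

A problem shared by all six would defeat that cover. RUBY converts tyrosine into betalain, and a ubiquitin promoter should drive it in flowers and developing seeds as well as leaves. By choosing uniformly deep red plants, I have selected for heavy diversion of tyrosine in every line. That drain, or accumulated pigment and intermediates, could impair pollen, seed set or viability.

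Does their vigor reassure me? It shows that leaves tolerate the load, but says little about reproduction. Nothing stated shows that these plants are fertile, and a fall to 800/1,500, or about 53% of normal yield, would already erase my margin.

The month's interval is probably manageable, although fresh lettuce seed can be dormant. It would not allow another generation if seed ran short, since that takes several months.

So I cannot give a dependable count. I treat 1,500 as an optimistic figure and expect fewer, possibly very few or none from the reddest plants. I am unsure of the size of any loss, but confident that it makes prepayment a poor bet. I would book nothing yet, count and germination-test each plant's seed at harvest, and pay for 3 × 6 × 4 = 72 plates only once three lines can each supply 600 viable transgenic seedlings, even if that delays the start.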